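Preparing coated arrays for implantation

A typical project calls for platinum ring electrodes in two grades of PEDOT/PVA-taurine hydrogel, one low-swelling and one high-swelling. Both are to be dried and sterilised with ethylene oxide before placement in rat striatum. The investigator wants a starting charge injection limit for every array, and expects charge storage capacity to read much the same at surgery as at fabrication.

Storage capacity can indeed look stable, yet both grades emerge from drying and sterilisation with a lower injection limit. Fabrication values can consequently exaggerate the safe charge.

Timing matters most. After sterilising and aerating, allow 24 hours in buffered saline for rehydration. Then determine the current at which balanced biphasic pulses, with 100 microsecond phases, polarise the electrode to −0.6 V against Ag/AgCl, reading the end of the cathodic phase and removing access voltage. The limit is charge per phase over geometric area. Record this as the array's starting value.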